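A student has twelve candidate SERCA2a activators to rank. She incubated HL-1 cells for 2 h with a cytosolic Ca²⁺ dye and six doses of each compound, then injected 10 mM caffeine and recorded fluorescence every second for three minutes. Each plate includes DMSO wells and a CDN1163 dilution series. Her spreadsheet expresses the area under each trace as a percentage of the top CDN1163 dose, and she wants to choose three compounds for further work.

**1. Why could her spreadsheet select the wrong three?**

CDN1163 raises the peak but also prolongs half-decay with dose, from a few seconds to nearly a minute. That tail inflates the area and possibly the peak. Other activators can increase loading while decay stays fast, so her scale undervalues cleaner compounds.

**2. What should she calculate for each well?**

She needs ΔF = peak − baseline, scored as 100 × ΔF / mean same-plate DMSO ΔF. She also needs half-decay, the time from the peak to baseline + ΔF/2. She should flag marked slowing, starting with an unvalidated cutoff of twice the DMSO value and adjusting for replicate scatter. Ranking then uses maximal amplitude at unflagged doses, plus EC₅₀ where there is a plateau. CDN1163 serves only to show that the plate responds.

**3. What does a slow decay tell her?**

While caffeine holds RyR2 open, clearance depends mainly on the Na⁺/Ca²⁺ exchanger (NCX). Slowing therefore suggests an off-target effect, although she would need a direct measurement to claim NCX inhibition.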